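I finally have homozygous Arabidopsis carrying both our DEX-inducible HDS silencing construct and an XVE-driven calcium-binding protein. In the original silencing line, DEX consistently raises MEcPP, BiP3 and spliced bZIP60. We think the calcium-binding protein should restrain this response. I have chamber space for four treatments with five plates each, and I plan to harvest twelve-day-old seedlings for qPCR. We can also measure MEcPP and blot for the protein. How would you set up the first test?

The usual layout gives the double line vehicle, DEX, estradiol or both, which makes estradiol exposure inseparable from overexpression. Estradiol can suppress both your markers in plants lacking XVE, with silencing and MEcPP unaffected. You could get your predicted result, and pass every check, with a protein that does nothing.

Since DEX induction is established, spend your plates on these groups, treated side by side:

1. The original line gets DEX and vehicle.
2. The original line gets DEX and estradiol.
3. The double line gets DEX and vehicle.
4. The double line gets DEX and estradiol.

Add estradiol after germination to avoid stunting, using the smallest dose and briefest exposure that reliably induce the protein.

Average Ct(reference) − Ct(marker) within groups to obtain y1 to y4. Your protein's log2 effect is (y4 − y3) − (y2 − y1). Test it as the genotype × estradiol interaction and give its confidence interval. Confirm comparable silencing, and compare groups 1 and 3 for leakiness or insertion effects.

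The suppression is not well characterized, so read its size from y2 − y1. If little response survives, compare independent constitutive overexpressors with the parent instead.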